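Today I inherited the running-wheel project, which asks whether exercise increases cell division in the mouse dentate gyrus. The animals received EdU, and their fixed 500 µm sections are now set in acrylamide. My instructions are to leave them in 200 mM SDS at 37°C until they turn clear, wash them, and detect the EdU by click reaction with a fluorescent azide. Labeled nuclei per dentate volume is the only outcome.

Antibody signal deep in cleared tissue depends on surviving epitopes, which is probably why it can fall off by a third day in SDS. My readout, though, is a small azide reacting with an alkyne in DNA, so there is no epitope to lose. I'll clear until transparent as instructed, wash thoroughly, run the reaction, confirm that central nuclei are visible, and count. If we ever add an antibody, I'll test its staining depth across one to three days of clearing, since experience differs between labs.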